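An extra 41 mass units: that's what a small amine can gain from acetonitrile in an unheated electrospray source, probably in part through incomplete drying. Turning up the spray gas can raise total signal while the expected ion disappears. My note from this reading is that a measurement can generate new species while appearing to work beautifully.

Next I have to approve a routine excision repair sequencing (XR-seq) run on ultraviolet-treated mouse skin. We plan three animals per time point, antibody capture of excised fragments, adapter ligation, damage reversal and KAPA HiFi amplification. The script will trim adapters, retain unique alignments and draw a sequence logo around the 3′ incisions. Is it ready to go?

Again an active process stands between sample and detector, and whatever it makes will be attributed to the sample. PCR is my spray source, library yield my total signal, and a shortened copy my unexpected ion.

KAPA HiFi can amplify fragments that never received a 3′ adapter, probably when the primer settles on insert bases matching the adapter's beginning. The trimmer removes those bases, so I'd place the cut too near the lesion and find the adapter's triplet in my downstream logo. I can only suspect this for mouse skin.

The comparison fails at the remedy. A chemist can quantify the heavier ion, since its offset is known. I can't just add three bases back, because the real fragment may have run further.

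The script needs an addition first. It must fetch three reference bases past each 3′ end, on the correct strand, and plot matches to the adapter's start against read length. If they exceed chance, most strongly in short reads, I'll discard matching reads at every length and exclude matching background sites before drawing the logo.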